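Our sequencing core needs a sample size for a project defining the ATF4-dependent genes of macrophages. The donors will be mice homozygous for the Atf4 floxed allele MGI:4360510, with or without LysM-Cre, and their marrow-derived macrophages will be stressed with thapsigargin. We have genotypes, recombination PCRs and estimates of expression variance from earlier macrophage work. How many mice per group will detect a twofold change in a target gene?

The usual calculation inserts the expected knockout effect into a power formula, which wrongly takes for granted that the floxed controls express ATF4 normally.

Consider how a target's signal arises. As a simple approximation, it equals B + Ar, where B is ATF4-independent expression, A is the normal ATF4 contribution and r is the fraction of ATF4 retained. Complete deletion leaves B, so the groups differ by Ar. At fixed variance, sample size scales with the inverse square of that difference, and therefore with 1/r². Retaining half the protein demands about four times the mice. At zero, no number suffices.

Zero is the working assumption for MGI:4360510. It has been reported to be null without Cre, because its loxP cassette disrupts the exon 1 splice donor. Both of your PCRs can still look correct. The evidence is limited to one colony, with protein examined only in sensory ganglia, so establish r yourself.

1. Ask the supplier for wild-type comparisons, and read later users' methods.
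2. Sequence across each insertion and align with the wild-type gene, inspecting noncoding exons' splice sites too. Cassette removal may leave a junction broken.
3. Breed heterozygotes together without Cre. Test the homozygous share at weaning against 25%, and record survival, weight and eye size.
4. Treat macrophages from several homozygous and wild-type littermates with thapsigargin, and blot for ATF4. Subtract background, normalize to loading and calculate r = induced homozygote signal / induced wild-type signal. Judge any shortfall against the wild-type spread.
5. Confirm stress through Xbp1 splicing, check a target such as Asns, and examine Atf4 splicing by RT-PCR. Troubleshoot if induced wild types are blank.

Your original calculation stands if r is near one, the mice are normal and Cre eliminates the protein. For intermediate r, recalculate and include wild types throughout. Near zero, use another validated allele or targeted knockdown, or size the project as a whole-body knockout against wild-type littermates.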